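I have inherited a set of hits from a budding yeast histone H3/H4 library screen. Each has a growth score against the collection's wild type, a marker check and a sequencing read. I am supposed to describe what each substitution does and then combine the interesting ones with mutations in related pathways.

What do these records establish? The substitutions are present, but nothing here excludes a doubled genome or a mutation elsewhere. Successful mating won't reassure me either, because a diploidized stock mates and yields a triploid whose spores largely die. So flow cytometry, with known haploids and diploids alongside, comes before any cross.

The bigger job is remaking the alleles, since phenotypes can shift in either direction, however convincing they look. A plasmid shuffle would be fast, but extra copies might conceal a defect. I'll integrate instead, using a haploid with one H3-H4 locus intact and a different marker in place of the other. I'll look for the marker swap, confirm it by flanking PCR and sequencing, and then cross in the second deletion. The wild type gets identical treatment.

After checking ploidy and freezing stocks, I'll assay several independent isolates, stressed and unstressed. Many hits may hold up. Until one recurs and follows its allele through a cross, though, my wording stays at "the library strain shows this phenotype."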